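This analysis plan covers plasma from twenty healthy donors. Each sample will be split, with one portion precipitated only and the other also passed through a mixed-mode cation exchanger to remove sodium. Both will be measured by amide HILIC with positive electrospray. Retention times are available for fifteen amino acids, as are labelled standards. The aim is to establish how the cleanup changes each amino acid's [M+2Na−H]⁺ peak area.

Sodium elutes as a broad band that suppresses ionization as well as forming adducts. Because area roughly equals a constant times recovery, efficiency and adduct fraction, we will not assume that removing sodium lowers it.

We will first locate the band and verify its depletion at m/z 226.95. Before examining areas, we will record these predictions:

- Adducts of polar amino acids eluting after sodium will increase, even above 90% removal, probably because suppression limits them more than sodium supply does.
- Adducts of early phenylalanine, leucine and tryptophan will decrease.
- Intermediate compounds such as valine may not change.

We will calculate desalted-to-control area ratios within each donor, separately for adducts and protonated ions. Tests will be two-sided, and amino acids will not be averaged together.

The mechanism is unproven, so we will infuse labelled standards after the column and compare 100 × (extract signal / solvent blank signal) − 100 between preparations at each retention time. We will include extraction blanks and interpret arginine separately, because the cartridge partly retains it.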